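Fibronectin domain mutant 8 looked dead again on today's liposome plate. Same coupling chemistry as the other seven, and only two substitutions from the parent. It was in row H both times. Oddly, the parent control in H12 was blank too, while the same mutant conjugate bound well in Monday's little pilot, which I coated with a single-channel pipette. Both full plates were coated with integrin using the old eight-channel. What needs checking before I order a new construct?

Check the old eight-channel first, especially the channel serving row H. A blank parent in H12 and a working mutant in the hand-coated pilot strongly suggest that row received little or no integrin. Hold off on the construct.

- Dispense dye or weigh water from all eight channels at your coating volume, using the same tips. Hold the filled tips upright for 30 seconds and watch for a low level or dripping. Inspect both end channels for a worn seal, loose tip or blockage.
- Coat a fresh plate with the single-channel, placing mutant 8 and parent in both row H and a middle row, with uncoated blanks. Add matching columns coated with the old pipette.

If row H fails only with the old pipette, service or retire it. If it fails with both, check any washer or multichannel used later, then edge drying and reader alignment. Rereading the plate rotated 180 degrees will show whether the blank follows the wells or the reader.

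Only if mutant 8 fails beside a working parent would I revisit the protein, starting with a fresh conjugate, since it bound on Monday. Repeat the full comparison with controls and replicates scattered across rows, as the other channels may be inaccurate too.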